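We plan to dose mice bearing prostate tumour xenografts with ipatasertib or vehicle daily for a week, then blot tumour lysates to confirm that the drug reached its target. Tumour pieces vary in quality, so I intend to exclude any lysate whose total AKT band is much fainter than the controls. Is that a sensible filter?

A week of ATP-competitive inhibition makes that filter risky. Prolonged exposure weakens total AKT bands in some cultured cells, so you might exclude responding tumours. Pilot your regimen against vehicle, measuring total AKT and pAKT relative to actin. Expect pAKT to rise, but check. If total AKT holds steady across about three pilots, I would change my mind and treat faint bands as suspect. For now, start by accepting evenly loaded treated lysates with reduced pS6 and pPRAS40, whether their AKT band fades or holds.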